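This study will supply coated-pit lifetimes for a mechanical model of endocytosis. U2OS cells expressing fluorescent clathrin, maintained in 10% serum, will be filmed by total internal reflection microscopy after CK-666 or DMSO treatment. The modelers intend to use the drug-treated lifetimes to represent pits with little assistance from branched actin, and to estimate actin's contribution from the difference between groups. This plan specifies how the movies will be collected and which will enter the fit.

A hasty fit could assign branched actin too small a role. Cultured mammalian cells can retain extensive branched networks when given CK-666 in 2–10% serum, so similar lifetimes might merely mean that both groups still had actin's help. Treatment and its verification will therefore come before fitting.

**Treatment.** Attached cells will spend about 18 hours in DMEM with 0.1% fetal bovine serum. They will then receive 200 µM CK-666 for 4 hours in L-15 with 0.1% serum and be filmed in that medium. In U2OS cells, this leaves most lattices on the substrate-attached membrane without branched actin. Flat lattices become larger and more frequent, and curved ones become rare.

**Reference group.** Controls will undergo the same starvation and medium change with an equal volume of DMSO. Low serum with DMSO enlarges flat lattices too, though far less than the drug does. Movies from fully fed cells would mix the two effects and will not serve as the baseline.

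**Verification.** Companion coverslips from both groups will be unroofed for platinum replica electron microscopy. We will divide the number of lattices touching branched actin by the total scored. Unbranched filaments persist under CK-666 and will be ignored. Phalloidin intensity will not replace this count, since phalloidin labels both kinds.

**Lifetimes.** Acquisition and tracking settings will be identical across groups. Coats that outlast a movie will be retained as censored observations, and independent cultures will be the unit of replication.

**Entry into the model.** Some branches survive even this regimen, so the treated condition will be described as strongly inhibited, and its actin contribution will not be fixed at zero. If branched networks remain common, unchanged lifetimes will be reported as inconclusive. We will fit the preparations whose replicas show branched actin largely cleared from treated coats, each paired with its own starved control.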